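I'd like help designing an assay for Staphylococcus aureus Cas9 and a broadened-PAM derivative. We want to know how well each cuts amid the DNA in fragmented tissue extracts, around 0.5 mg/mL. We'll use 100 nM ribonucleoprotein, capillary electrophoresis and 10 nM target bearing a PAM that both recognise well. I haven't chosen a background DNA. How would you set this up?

PAM preference would usually be the concern, but your target suits both enzymes. What remains open is the identity of an abundant rival for a scarce component. Rivals that look equivalent can claim very different portions, at the intended user's expense. In cell-free translation, natural transfer RNAs can seize codons meant for laboratory-made ones, probably helped by their chemical modifications.

Your target could likewise lose nuclease to the background, and too gentle a background would flatter both enzymes.

With S. pyogenes Cas9, equal masses aren't interchangeable. Compared with plasmid, sheared genomic DNA sharply lowers wild-type yield while barely changing its fast rate, and can leave relaxed variants without detectable product. I only suspect this for your orthologue, so run separate plasmid and sheared tissue DNA series at 0, 0.01, 0.05, 0.2 and 0.5 mg/mL. Add enzyme last, fit amplitude and rate independently, and rely on the tissue DNA if they disagree.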